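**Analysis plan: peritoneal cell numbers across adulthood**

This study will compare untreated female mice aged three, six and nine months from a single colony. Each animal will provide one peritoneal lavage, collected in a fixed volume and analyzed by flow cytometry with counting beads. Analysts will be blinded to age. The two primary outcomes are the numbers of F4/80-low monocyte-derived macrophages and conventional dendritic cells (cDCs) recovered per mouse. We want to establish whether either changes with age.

**Rationale.** Lineage will not be assigned from CD115 alone. The CD115+ CD11c+ subset contains macrophages and apparent cDCs, so a change in its cDC component could be misread as a change in macrophages. We will partition it by intracellular RELMα, because CD64 is uninformative here and CD206 is insufficient.

**Sample preparation.** Cells will remain chilled to retain CD115 during labeling for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. RELMα staining will follow fixation and permeabilization. A fluorescence-minus-one control processed in parallel will determine the cutoff.

**Classification.**

1. We will select viable CD45+ lineage-negative single cells and exclude F4/80-high macrophages and Ly6C+ MHCII− monocytes.
2. F4/80-low MHCII+ events will be displayed by CD115 and CD11c.
3. CD115+ CD11c− events (M) will be scored as macrophages irrespective of RELMα.
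4. CD115− CD11c+ events (C), including those lacking CD11b, will be scored as cDCs.
5. The double-positive count (D) and its RELMα+ fraction (p) will be obtained individually for every animal.

**Outcomes.** Age groups will be compared on bead-normalized values of M + pD for macrophages and C + (1 − p)D for cDCs. No shared value of p will be applied.

**Quality control.** Population M will serve as the internal positive reference, while monocytes and population C should essentially lack RELMα. Ly6C+ events among RELMα− double positives will be reassigned as probably monocyte-derived. Events lacking both CD115 and CD11c will be tabulated, since they may indicate CD115 loss or contamination. If RELMα resolution is inadequate, we will report M to M + D macrophages and C to C + D cDCs.

**Limitations.** The partition derives from small steady-state chimera experiments and does not establish the identity of individual cells. Type 2 cytokines induce RELMα, and inflammation brings in monocytes without it. Evidence of either in any group will prompt revalidation, preferably through CCR2 or Flt3L dependence.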